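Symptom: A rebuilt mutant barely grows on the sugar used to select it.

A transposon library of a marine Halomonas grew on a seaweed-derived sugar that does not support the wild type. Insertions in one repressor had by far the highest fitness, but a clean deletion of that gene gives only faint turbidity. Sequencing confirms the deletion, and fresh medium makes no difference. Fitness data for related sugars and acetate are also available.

Likely cause: Even slow growers dominate a nongrowing pool. Another repressor may still restrict part of the pathway.

Remedy: Recheck modestly enriched regulators (fitness above 1, t above 4). Pick one that scores strongly on related sugars but not acetate and borders an operon supplying complementary steps. Delete it in both the wild type and your existing mutant simultaneously, because it may help only in combination. Compare both singles, the double and the parent in replicated growth curves. This fix is not widely tested, so keep the double only if it beats both singles.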